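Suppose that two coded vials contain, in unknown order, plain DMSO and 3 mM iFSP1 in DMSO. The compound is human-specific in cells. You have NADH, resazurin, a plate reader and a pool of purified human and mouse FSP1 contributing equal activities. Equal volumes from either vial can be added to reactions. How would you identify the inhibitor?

Model answer: Solvent inhibition cannot mislead us, because both reactions receive the same amount of DMSO. More interesting is the use of a cell-based species label with purified proteins, where selectivity may be only partial. Indeed, iFSP1 inhibits mouse FSP1 in this assay, with an IC50 of roughly 13 μM beside 0.33 μM for human. A 30 μM dose suppresses both, and assigning species would require curves and a dose near 2 μM.

Here, though, we need only know which vial inhibits. Sparing the mouse enzyme would leave about half the pooled rate, and inhibiting it leaves about a sixth. Either outcome identifies the same vial.

An ordinary single high dose therefore serves. Dilute each vial 100-fold into replicate reactions, giving 30 μM from the active stock, and compare blank-corrected rates. The vial giving the slower reaction contains iFSP1.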